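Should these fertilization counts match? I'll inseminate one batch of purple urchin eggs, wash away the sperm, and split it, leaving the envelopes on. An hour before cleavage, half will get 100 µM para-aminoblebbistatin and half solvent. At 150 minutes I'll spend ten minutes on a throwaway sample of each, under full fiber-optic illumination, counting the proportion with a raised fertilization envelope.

Best answer: You're shining a strong light on drug-arrested cells, and that kind of viewing can change the thing being viewed. This inhibitor is termed photostable, but 5–7 minutes of intense white light can let cleavage resume, probably by inactivating it. You may well see furrows appear as you count.

To bias your result, though, that recovery would have to move an egg from one scoring category to the other. Envelopes rise at fertilization, long before you add the drug, and each counts once whether it surrounds one cell or two. Expect the proportions to agree within sampling error, and count under your usual lamps.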